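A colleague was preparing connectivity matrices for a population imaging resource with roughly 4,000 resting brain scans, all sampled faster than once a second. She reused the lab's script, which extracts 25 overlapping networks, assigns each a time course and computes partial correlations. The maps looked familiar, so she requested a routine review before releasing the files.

Familiar maps do not show that one time course describes each network adequately. Broad networks contain temporally distinct parts, and merging them probably produces false edges that differ between people. At 100–150 modes, stochastic PROFUMO (sPROFUMO) preserves the networks while adding overlapping modes for those parts. Connectivity becomes sparser and much more consistent, even from short scans. I recommend these revisions.

1. Smooth to about 5 mm FWHM and run sPROFUMO at 25, 100 and 150 modes. Keep smoothness uniform across cortex and subcortex, and omit subject-level SVD reduction.
2. Correlate individual maps with group maps. Suspect noise below 0.1 and reversion to the prior above 0.99.
3. Count non-empty, non-artefactual modes at both levels before going further. Classic PROFUMO may leave only about 40, and the stochastic version alone may not cure this.
4. Match maps one to one across fits. Reference matches are primary and the remainder secondary. Retain both, with all their edges.
5. Calculate Tikhonov-regularised partial correlations, starting at 0.01. Apply z = atanh(r) and correlate upper triangles between participants.
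6. Weight each person's data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated series. Subcomponents correlating best with the larger fit's modes support merging, though that fit also offers more candidates.
7. Repeat after regressing out the other coarse time courses. A swing toward the coarse fit suggests that secondary modes carry activity shared between networks.
8. Select dimensionality by cross-validated prediction of a trait outside the main analysis.

Shrinkage toward the group prior could also increase agreement, and its share is unknown. Recompute edges from time courses regressed without that prior, and confirm that split halves still identify individuals. Do not extend this advice to small samples, more than 150 modes, spatial ICA or hard parcellations.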